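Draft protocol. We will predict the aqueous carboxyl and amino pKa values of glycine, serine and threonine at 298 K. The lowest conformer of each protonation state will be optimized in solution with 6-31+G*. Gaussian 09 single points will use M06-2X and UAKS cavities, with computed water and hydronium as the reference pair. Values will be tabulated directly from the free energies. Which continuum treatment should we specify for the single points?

Comments. This protocol draws a sharp boundary around an electron cloud, then takes an absolute number from species of different charge. Some density always lies beyond such a boundary, particularly where negative charge is concentrated. Any error in treating it can differ between reactants and products, and without calibration it passes into the answer.

Your zwitterions and anions are the species most affected. With UAKS cavities, the customary IEF-PCM can put pKa about two units too high, probably in part because of how it handles this escaped charge. All three compounds could look less acidic than they are.

Specify D-PCM with explicit charge compensation, which lowers the root-mean-square error by about half a unit to one unit. Without compensation, that advantage is lost.

1. Compute thermal corrections at the optimization level.
2. Run single points with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, and do not enlarge the basis.
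3. Put `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the additional PCM section.
4. Confirm that the output shows the compensation and the cavitation, dispersion and repulsion terms.
5. Treat water and hydronium identically, and use pKa = ΔG/1.364 − 1.74, with ΔG in kcal/mol and all species at 1 M.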